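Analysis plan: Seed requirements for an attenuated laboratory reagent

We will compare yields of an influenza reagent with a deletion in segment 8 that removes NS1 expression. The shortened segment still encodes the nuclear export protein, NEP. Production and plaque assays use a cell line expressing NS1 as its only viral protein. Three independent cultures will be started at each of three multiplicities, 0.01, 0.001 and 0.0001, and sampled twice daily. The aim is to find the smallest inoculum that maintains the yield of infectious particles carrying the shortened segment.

Plaque titer will be the primary outcome. It can overstate the content of a shortened segment when the host cells replace everything that segment contributes. Particles lacking it can then spread, especially after a very small inoculum, and be counted with the rest.

Here the segment remains the only source of NEP, which is required for growth. A particle without it cannot propagate alone at any multiplicity. Plaques therefore report the particles we want, and no additional segment-ratio screen is needed.

For each culture, we will calculate plaque-forming units per mL as the plaque count divided by the product of the dilution fraction and the plated volume in mL. We will take each culture's own peak, since smaller inocula peak later. Log10 peak titers will be compared by one-way analysis of variance, with cultures as the replicates, and reported as fold differences with 95% confidence intervals.

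We will select the smallest inoculum whose interval excludes a loss greater than twofold relative to 0.01. If neither lower inoculum qualifies, we will retain 0.01.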